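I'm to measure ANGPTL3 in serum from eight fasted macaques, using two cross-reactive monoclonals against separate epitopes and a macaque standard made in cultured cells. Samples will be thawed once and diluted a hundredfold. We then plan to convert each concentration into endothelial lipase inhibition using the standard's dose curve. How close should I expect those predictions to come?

The conversion assumes that everything giving signal is the active species. Where a second species answers to the same test, the first gets credit for both. I remember this from yeast complex I, whose preparations can carry another NADH-oxidising enzyme, so that even an inactive mutant seems to work.

My hidden contributor would be monomer. In humans, most serum ANGPTL3 seems to be full-length single chains that can't inhibit this lipase, whereas cultured cells mainly supply active trimers. Two different epitopes won't distinguish them. I therefore suspect that we'll predict too much inhibition, although I can't borrow the size of the error from humans.

To find out, I'll capture and detect with one N-terminal clone, which requires an oligomer to give signal. I'll run both sandwiches on size-fractionated macaque serum, with and without separate trimer and monomeric mutant spikes. The single-clone assay should follow only the trimer. A large later peak in the ordinary assay, confirmed as monomer by immunoprecipitation and native gel, would bear out my suspicion. I'll report trimer and total separately, and drop the conversion from total.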